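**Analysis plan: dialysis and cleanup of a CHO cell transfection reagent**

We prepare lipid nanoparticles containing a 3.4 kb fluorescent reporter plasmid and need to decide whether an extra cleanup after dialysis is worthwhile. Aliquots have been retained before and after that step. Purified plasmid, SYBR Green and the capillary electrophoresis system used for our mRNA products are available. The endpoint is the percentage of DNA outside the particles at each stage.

The usual approach would be to borrow the mRNA separation, using bare silica at +10 kV with pressure. However, stained DNA particles and free plasmid migrate together there, so even a successful cleanup could be misjudged.

We will instead suppress electroosmotic flow and run with the polarity reversed. After a one-minute rinse with dynamic neutral coating, the capillary will receive 25 mM Tris, pH 8.0, with 1:10,000 dye. Samples will receive 10% by volume of 1:100 dye, be injected at 1 psi for 10 seconds, and separate at −10 kV with 0.6 psi forward pressure. Unpackaged DNA should lead the particles by a clear margin.

Total DNA will come from aliquots treated for ten minutes before staining with 10–50% propanol, at a level where release plateaus. Because enclosed DNA is dimmer, both concentrations will come from matrix-matched standards, corrected for dilution. The endpoint is 100 × free / total.

This procedure is not fully validated, so plasmid spikes and dilutions will establish peak identity, recovery, linearity and the detection limit before we judge the cleanup.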